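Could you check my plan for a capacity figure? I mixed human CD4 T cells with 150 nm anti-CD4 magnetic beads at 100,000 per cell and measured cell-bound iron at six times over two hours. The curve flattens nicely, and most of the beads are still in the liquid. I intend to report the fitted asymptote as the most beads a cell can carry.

That asymptote may be only half the capacity. Possibly just a minority of beads bind well, so those left over prove little. Incubate for 30 minutes at 4°C, pellet at 300 × g for 10 minutes, discard the liquid, and resuspend with the same dose of fresh beads. Repeat, measuring a washed sample each round, and report the level where loading stops rising. Expect about three rounds. Treat CD4-negative cells identically to track background. The evidence is limited, so also include one incubation matched for total dose and time.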